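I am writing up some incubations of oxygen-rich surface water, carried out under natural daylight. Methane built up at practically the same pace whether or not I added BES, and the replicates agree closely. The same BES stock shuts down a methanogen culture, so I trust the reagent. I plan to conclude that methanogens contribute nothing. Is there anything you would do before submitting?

I would hold that conclusion until you have measured the methanogens themselves. Your culture test shows that BES inhibits, but in lit, oxygenated water it can also stimulate methane production by other routes. The added production can exceed the whole untreated rate. If it happened to replace what the methanogens stopped making, you would see exactly this result. Such cancellation is inferred rather than demonstrated, but close replicates cannot rule it out, and your rates set no ceiling on methanogenesis.

First, repeat the incubation and collect DNA and RNA at the beginning and end, above all from bottles without BES. Assay genes and transcripts for mcrA and methanogen 16S rRNA. Finding none, with adequate detection limits, would justify calling the contribution minor. Finding expression alongside unchanged rates would leave its size open.

Next, compare transcripts of the pigment synthesis reductases DPOR and COR between treatments, normalized to recA. An increase under BES warns that other organisms are responding, though it does not prove they made the methane.

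If you must submit now, write only that BES had no detectable net effect.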